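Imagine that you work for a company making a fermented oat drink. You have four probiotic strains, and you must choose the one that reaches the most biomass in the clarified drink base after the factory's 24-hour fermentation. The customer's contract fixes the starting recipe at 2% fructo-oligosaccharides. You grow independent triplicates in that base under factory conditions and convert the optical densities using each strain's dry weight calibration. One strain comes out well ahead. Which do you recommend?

The usual approach is to rank the strains at that single concentration, and its flaw is that the ranking may not reflect what they can achieve at their best. Biomass sometimes rises with oligosaccharide concentration and then falls again, so that 2% gives little more than half the peak. We don't know how common this is. If you wanted to call a strain a weak utilizer, you would first run a series from about 0.2 to 2% and find its maximum.

But look at the contract. The drink will start at 2% whichever strain you pick. You aren't using that concentration to estimate a maximum somewhere else, because you have measured the very condition you care about. A strain that flourishes at 0.6% will never encounter that starting recipe in your factory.

So go ahead with the ordinary comparison. Check the blank corrections, compare mean biomass against the variation between replicates, and recommend the clear leader. Write that it produced the most biomass in this base, at 2%, after 24 hours.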